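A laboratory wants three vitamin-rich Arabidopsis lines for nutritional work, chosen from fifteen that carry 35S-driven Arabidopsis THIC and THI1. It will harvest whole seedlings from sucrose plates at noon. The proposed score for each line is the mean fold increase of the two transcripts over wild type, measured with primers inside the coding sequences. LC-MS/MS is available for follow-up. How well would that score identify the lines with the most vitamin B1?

For either gene, the proposed assay reports R = (native + transgene transcript in the line) / (native transcript in wild type). One sum cannot determine its two terms, so R = 1 does not imply that the transgene term is zero. Indeed, these seedlings can have R near 1 for both genes while expressing the transgenes and holding over tenfold more free thiamin.

The transgene term therefore needs its own measurement. Add a transgene-specific RT-qPCR assay for each gene, with wild type confirmed negative, and retain the positive lines.

Expression does not fix yield, so the products must be measured too. Quantify each by LC-MS/MS and add them in moles:

Total B1 = thiamin + thiamin monophosphate + thiamin pyrophosphate (TPP).

Free thiamin starts at about 3% of this sum, so a tenfold rise alone adds only 0.03 × 9, or about 27%. TPP rises less than twofold and can fall, and the total reaches about three times normal at best.

The laboratory should drop its score and take the three expressing lines with the highest total B1.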